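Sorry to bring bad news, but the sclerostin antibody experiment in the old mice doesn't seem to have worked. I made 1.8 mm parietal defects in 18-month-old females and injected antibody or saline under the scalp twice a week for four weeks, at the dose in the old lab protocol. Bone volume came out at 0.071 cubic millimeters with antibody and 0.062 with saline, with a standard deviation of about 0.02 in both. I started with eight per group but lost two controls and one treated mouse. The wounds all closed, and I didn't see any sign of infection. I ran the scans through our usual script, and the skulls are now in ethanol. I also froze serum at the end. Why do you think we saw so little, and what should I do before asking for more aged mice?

There's no need to apologize, because this is inconclusive rather than negative. With seven treated mice and six controls, your 15% increase has a 95% confidence interval of roughly minus 25% to plus 55%. My best guess is a modest effect lost in the scatter. Old females repair calvariae slowly, and sclerostin antibody is better at thickening existing bone than bridging gaps, particularly in four weeks.

The next possibility is inadequate exposure. Check the old protocol against the commonly used 25 mg/kg subcutaneously twice weekly, along with the antibody's storage, age and species, since humanized antibodies can provoke clearance in mice. It acts systemically, so next time inject over the back and avoid disturbing the wound. The usual script could also miss the response by excluding thickened rims or thresholding out young bone.

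Start with the scans, blinded. Check region placement, try a lower threshold in both groups, and measure rim volume, open area and parietal thickness away from the defect. Then run P1NP on the serum, and scan femurs or vertebrae if you kept any. Higher P1NP or more bone elsewhere would show that the antibody was active and repair was the limitation. Flat P1NP alone wouldn't prove failure, because the rise fades with repeated dosing. Provided the skulls were fixed, finish any rescanning, decalcify in EDTA and section through the defects, looking for fibrous filling, new marginal bone or dead edges from drilling. Include at least 0.5 mm of flanking bone and trace new bone separately at the outer surface, leading edge and dural surface. Much of it can form beneath the old bone in young adults, though your aged mice may differ.

If nothing shows activity, test that antibody lot against saline in a few young adults, measuring P1NP at baseline and about a week later. Also review the three deaths with the vet, in case anesthesia or aftercare can be improved.

I'd request aged mice only after that. Detecting a 30% gain with 80% power takes about 20 per group, or 24 to 25 allowing for your losses, and I'd extend to eight weeks. If the antibody was active but the centers stayed empty, pilot a smaller defect or a scaffold first.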